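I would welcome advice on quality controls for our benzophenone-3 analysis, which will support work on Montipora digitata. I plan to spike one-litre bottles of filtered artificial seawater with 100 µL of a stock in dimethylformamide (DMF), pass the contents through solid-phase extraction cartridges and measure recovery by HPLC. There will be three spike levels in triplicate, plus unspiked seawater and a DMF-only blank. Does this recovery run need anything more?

Your blanks are sufficient. The concern with DMF in coral work arises when live animals are bathed in it. A clone of Montipora digitata is known to push out its mesenterial filaments in response, probably at levels below yours, while the standard 96 h health measures appear normal. That is why exposures using DMF need ejection scored against a seawater control.

Your bottles hold filtered artificial seawater and go straight to extraction. With no animal there to respond, the only questions are analytical.

Take the unspiked seawater and the DMF-only blank through the whole procedure, so that they reveal contamination or peaks overlapping your analyte. Mix each spiked bottle thoroughly, treat all the cartridges identically, and make sure your calibration standards bracket the expected extract concentrations.

For each bottle, convert the result back to a concentration in seawater, subtract the unspiked background, divide by the concentration added and multiply by 100. Report mean recovery and relative standard deviation at each level against your laboratory's normal acceptance limits.

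Keep the DMF stock and carry out the run as you have designed it.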